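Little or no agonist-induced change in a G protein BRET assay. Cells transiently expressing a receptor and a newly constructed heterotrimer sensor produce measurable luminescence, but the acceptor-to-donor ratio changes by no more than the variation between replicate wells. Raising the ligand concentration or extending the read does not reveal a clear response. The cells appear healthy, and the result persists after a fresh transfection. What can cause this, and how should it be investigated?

The likeliest cause is that the new sensor does not form a working heterotrimer, through poor tag placement or subunit imbalance. The quickest test is to run your receptor with a validated sensor, and your sensor with a receptor known to couple to that Gα. Include donor-only wells, then check these in order:

1. The donor may be in excess, diluting the response. A basal ratio near the donor-only value suggests poor assembly or little acceptor. Check acceptor fluorescence, cotransfect all three subunits, and reduce donor DNA three- to tenfold from an equal mix.
2. The tag may disrupt Gα or give unfavourable geometry. Sequence the constructs, then try two or three helical domain insertion sites with flexible linkers, guided by a validated homologue, and another Gβγ pair.
3. The receptor may not be activating it. Confirm surface expression and test fresh agonist in a second messenger assay.
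4. The sensor may already be dissociated. If omitting receptor or adding inverse agonist raises basal BRET, use less receptor DNA.
5. Detection may be at fault if the validated pair also fails. Match substrate and filters to the donor, and check that both channels are well above background without saturating.

If tagged Gα remains unresponsive, use untagged Gα with Venus-tagged Gβγ and a membrane-anchored GRK3 C-terminal luciferase fusion, which reports Gβγ release.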